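A microbial taxonomist would naturally assume that a genus assignment is safe once it survives resampling and a change of tree algorithm. Yet I read that, among close freshwater relatives, small errors in the reference alignment get carried into every rerun. Varying the later steps never tests an earlier one that they all use.

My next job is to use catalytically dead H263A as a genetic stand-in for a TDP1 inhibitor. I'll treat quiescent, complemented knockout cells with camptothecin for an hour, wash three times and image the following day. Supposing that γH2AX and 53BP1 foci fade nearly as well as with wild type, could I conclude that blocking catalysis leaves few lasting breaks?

Changing antibodies is my version of changing algorithms, since both sit downstream of the same damage response. If that goes quiet, I'll undercount twice and perhaps abandon a useful inhibitor strategy.

The analogy can't tell me which mutant misleads, but H263A is known to. Its foci mostly vanish while its breaks exceed those of the DNA-trapped variant, whose foci remain. That rests on one cell background, and a signalling defect is still conjecture.

I therefore need physical evidence from every line before calling any repaired. I'll run neutral comets on H263A, wild type and empty vector, comparing vehicle-corrected tail moments at washout and 24 hours in three independent experiments. Wherever tails remain without foci, I'll count fragments by premature chromosome condensation.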